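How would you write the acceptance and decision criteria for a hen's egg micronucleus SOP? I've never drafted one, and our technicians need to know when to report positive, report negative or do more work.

I'd write it as two checks in order: is the run valid, and what does it show? Base the numbers on the standard HET-MN protocol and your own historical controls, ideally from ten or more runs.

For validity, require vehicle, positive control and at least three doses, each with six scorable eggs and 1,000 erythrocytes per egg, read blind. Transform each count x to √x + √(x+1) before averaging. The vehicle mean must not exceed its historical mean plus two standard deviations, and cyclophosphamide (0.05 mg per egg) must reach its historical mean minus two. Evaluate only doses with at least 40% survival, and set a stricter vehicle minimum, say 80%.

Report positive when a dose is significantly above the concurrent vehicle, exceeds the historical upper limit and forms part of a dose-related trend. Name the statistical tests and significance level, with the egg as the unit.

Report negative when none of those applies and the top dose reached the toxicity limit, the solubility limit or 100 mg per egg, with two conditions. Without dose-related toxicity, require analytical proof of exposure in blood or allantoic fluid. If day-8 dosing was strongly toxic below 1 mg per egg, first range-find again and retest with a single day-9 dose, still sampling on day 11, since older embryos may tolerate enough to reveal a missed genotoxin.

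Anything else means more work. Repeat invalid or underdosed runs. For borderline results, score another 1,000 cells per egg in all groups, then repeat with closer spacing if needed. A reproduced increase is positive, a clean repeat meeting the conditions above is negative, and anything unresolved goes to the study director as equivocal.

Give technicians a one-page checklist with the actual limits and a worked example of each outcome.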